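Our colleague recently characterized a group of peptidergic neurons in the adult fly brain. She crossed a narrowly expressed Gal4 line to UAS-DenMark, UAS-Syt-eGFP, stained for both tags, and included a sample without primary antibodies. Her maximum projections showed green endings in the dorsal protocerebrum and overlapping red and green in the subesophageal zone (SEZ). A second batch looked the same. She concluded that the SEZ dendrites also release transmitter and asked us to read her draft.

Cross the same reporter stock to flies without Gal4 before making that claim. Stain the offspring alongside experimental brains and image them with identical settings. This reporter can produce green SEZ staining with unrelated drivers, so a purely receiving arbor can appear to have output sites. Her narrow driver gives no protection, and her second batch carried the same reporter as the first. The sample without primary antibodies cannot expose unwanted GFP expression either.

The remaining work builds on that control.

1. Examine any unrelated drivers already crossed to this stock, and suspect any green SEZ pattern they share.
2. Map the peptidergic cells separately with a membrane marker, preferably as single-cell clones. Check the puncta against their branches in single optical sections, since her projections may merge fibers from different depths.
3. Set a threshold from the variation among driverless brains. Keep only signal that follows the branches and is missing from, or clearly stronger than, the matching control location. Treat the dorsal endings the same way.
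4. Resolve any remaining ambiguity with an independent presynaptic marker, such as tagged Bruchpilot-short, accompanied by its own driverless control.

She should not dismiss everything green in the SEZ, because real terminals can coexist with background. Neurons ascending from the ventral nerve cord, for instance, can end there.

The present draft should say only that the labeling suggests SEZ input and dorsal protocerebral output. It should mention the SEZ puncta and explain that possible aberrant reporter labeling kept her from reading them as output. Should the controls show the same pattern, her legend should call it background, which would leave local release an open question.

Support for this artifact is thin and qualitative, and its cause, strength and occurrence in other insertions are unsettled. If her own controls have a blank SEZ, the objection falls away.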